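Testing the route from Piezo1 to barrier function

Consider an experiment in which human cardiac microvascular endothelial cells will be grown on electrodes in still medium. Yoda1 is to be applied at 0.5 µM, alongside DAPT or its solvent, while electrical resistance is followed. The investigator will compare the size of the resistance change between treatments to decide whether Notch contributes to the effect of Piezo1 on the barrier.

This comparison changes two things at once. Besides inhibiting γ-secretase, DAPT diminishes the calcium response to Yoda1 in such cultures. Limited evidence puts the loss near 30%, and its cause is unknown. It may or may not be enough to affect resistance, so a modestly smaller change does not identify Notch.

Run parallel calcium recordings for each inhibitor and vehicle, keeping the barrier assay's doses and schedule. Load 2 µM fura-2-AM for an hour, wash for 30 minutes and collect 60 seconds of baseline before stimulating. Integrate the baseline-subtracted 340/380 ratio, including unstimulated controls.

Add 5 µM GI254023X as a separate treatment in both assays. By inhibiting ADAM10, it suppresses Notch1 cleavage in these cells, with no detectable change in calcium. Confirm both blocks on a cleaved Notch1 blot normalised to the shared vehicle. Since both proteases have other substrates, consider NOTCH1 knockdown, with another calcium check, before naming the receptor.

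When DAPT lowers calcium, credit the pathway only if a blocker that spares calcium also blunts the resistance change. Treat an effect confined to DAPT as inconclusive.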